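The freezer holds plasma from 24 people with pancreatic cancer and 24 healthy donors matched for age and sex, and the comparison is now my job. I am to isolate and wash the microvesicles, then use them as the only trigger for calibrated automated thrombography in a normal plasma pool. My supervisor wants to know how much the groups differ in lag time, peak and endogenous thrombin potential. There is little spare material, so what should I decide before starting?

Before anything else, I must arrange to block the pool's tissue factor pathway inhibitor (TFPI), in plasma prepared without corn trypsin inhibitor (CTI). The controls are the reason. TFPI damps their weak vesicles, so even in CTI-free plasma most of their curves would still be unfinished at 90 minutes, with poorly repeatable lags once past about 20 minutes.

Untreated CTI-free plasma would do if I only had to show that the cancer curves look different. But I've been asked how much they differ. Incomplete curves give no thrombin potential and exaggerate the peak, and keeping only the controls that finish would leave me an unusually active control group. Antibody with CTI present wouldn't solve it either. With both changes, I get complete curves and close duplicates.

Here is my bench order:

1. I'll pool normal plasma from Monovette 0.106 M citrate tubes, which cause little contact activation, and add no CTI.
2. I'll give the pool 15 minutes at 37°C with inhibitory anti-human TFPI antibody, at the 100 µg/mL that works for one against the C-terminus.
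3. I'll skip phospholipid, since it would reduce or erase the gap between patients and controls.
4. I'll pipette 70 µL treated pool, 10 µL washed vesicles concentrated tenfold from plasma, and 20 µL Tris-buffered saline with 0.5% albumin. The calibrators will share that treated pool.
5. I'll warm everything for 10 minutes at 37°C, add calcium and fluorogenic substrate, and collect 90 minutes of data.

I also need a vesicle-free blank in treated plasma next to my weakest control. A flat blank with a finished sample will show that the signal needs vesicles, though not that they start it, since their phospholipid might amplify background contact activation. That is enough for this comparison, so with that check passed I'll measure all 48 samples the same way.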